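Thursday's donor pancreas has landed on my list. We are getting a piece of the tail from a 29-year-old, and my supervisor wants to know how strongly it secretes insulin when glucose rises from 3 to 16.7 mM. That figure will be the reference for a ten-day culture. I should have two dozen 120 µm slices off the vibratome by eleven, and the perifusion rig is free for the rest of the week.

I'll book Friday. On Thursday the glucose response will still be blunted from cutting, and even three hours of preincubation and flushing are unlikely to fix that. Such a low reference would make day ten look better than it is. The slices will spend about 24 hours at 30 °C on gas-permeable dishes, keeping their cores oxygenated, with protease inhibitors and regular medium changes. Washes will start at eleven on Friday, and collection around two. Evidence for this interval is sparse, so I'll run a few adjacent slices on Thursday for comparison.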